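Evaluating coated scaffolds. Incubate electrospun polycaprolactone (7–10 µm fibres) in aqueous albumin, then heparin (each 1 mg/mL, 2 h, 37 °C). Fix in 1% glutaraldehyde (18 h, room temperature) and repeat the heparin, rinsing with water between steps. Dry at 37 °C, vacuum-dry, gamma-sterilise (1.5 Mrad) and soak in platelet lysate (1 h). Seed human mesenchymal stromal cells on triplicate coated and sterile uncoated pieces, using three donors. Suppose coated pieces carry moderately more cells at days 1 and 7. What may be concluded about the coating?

Let's start with what the number responds to. Cells present at day 1 mostly reflect how many were retained, attached and survived, while day 7 adds growth. If the attached molecules did nothing, we would expect similar numbers on both scaffolds, unless processing had changed something else that cells care about.

Could that be the architecture? We would need fibres to fuse, swell or shift enough to alter the pores and trap more cells. Polycaprolactone melts at around 60 °C, takes up little water and hydrolyses over months to years. It also has no amines for glutaraldehyde to crosslink. About a day in water and drying at 37 °C should leave 7–10 µm fibres essentially as they were, and an adsorbed protein layer of roughly tens of nanometres is negligible beside them. Irradiation at 15 kGy can alter chain length somewhat, but it should not reshape the mesh. Architecture is therefore an unlikely explanation.

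Could the coating imitate cells in the readout? Glutaraldehyde-fixed protein fluoresces, which could add background to a fluorescence assay. But a diffuse film would not look like counted nuclei, and a cell-free coated piece would give us the blank for a bulk assay. Residual aldehyde toxicity would, if anything, reduce the advantage.

Then we have the platelet lysate, which brings adhesive proteins and growth factors and could account for much of the gain. That is part of how this coating is meant to work, so it limits which ingredient we can credit without undermining the comparison of finished scaffolds.

We can conclude that the complete albumin, heparin and lysate treatment moderately improves early cell attachment or retention, with the advantage still present at a week. We would claim faster proliferation only if the fold increase from day 1 to day 7 were also greater. Crediting albumin and heparin specifically would require comparison with uncoated pieces given the same lysate soak.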